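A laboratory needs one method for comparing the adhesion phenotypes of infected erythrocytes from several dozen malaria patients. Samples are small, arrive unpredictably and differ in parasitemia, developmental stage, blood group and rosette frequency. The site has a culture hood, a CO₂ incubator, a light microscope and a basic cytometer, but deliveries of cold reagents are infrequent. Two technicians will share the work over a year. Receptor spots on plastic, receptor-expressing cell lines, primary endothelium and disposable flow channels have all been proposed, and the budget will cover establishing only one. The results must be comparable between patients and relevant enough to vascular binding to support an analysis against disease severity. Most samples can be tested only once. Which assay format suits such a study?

I would choose static receptor spots on plastic. They test several receptors with little blood, need only a microscope, and use reagents that can be stocked frozen.

1. Buy single lots of CD36, ICAM-1 and EPCR, the last being particularly relevant to severe disease. Freeze single-use aliquots.
2. Titrate each with reference parasites, starting around 50 µg/mL. Coat triplicate spots and BSA controls overnight, on two dishes where possible, then block with 1 to 2% BSA.
3. Meanwhile, mature parasites to pigmented trophozoites within their first cycle, using AB serum or Albumax to avoid blood group incompatibility.
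4. Measure parasitemia and rosetting. Flag heavily rosetting isolates, since rosettes may mask binding. Disrupted rosettes reform, heparin can alter binding, and purifying these cells makes them aggregate.
5. Incubate at 1 to 2% hematocrit for an hour at 37°C, wash identically, fix with glutaraldehyde and stain with Giemsa.
6. Count blind to severity and report bound cells per mm², adjusting for background, parasitemia and technician, with blood group and rosetting as covariates.

Have both technicians run frozen reference stocks monthly, and cryopreserve spare rings.

Spots measure receptor preference rather than binding under vascular conditions. Primary endothelium and flow channels capture those better, but suit a later mechanistic subset. Cell lines avoid purified protein, but need continuous culture and their expression drifts.

If you later test flagged isolates on endothelium, coculture unpurified rings overnight so contact precedes rosetting. Binding is weak, so wash by gravity, inverting the slide in warm medium. Results vary between labs, so first compare ring and trophozoite starts using rosetting and nonrosetting controls.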